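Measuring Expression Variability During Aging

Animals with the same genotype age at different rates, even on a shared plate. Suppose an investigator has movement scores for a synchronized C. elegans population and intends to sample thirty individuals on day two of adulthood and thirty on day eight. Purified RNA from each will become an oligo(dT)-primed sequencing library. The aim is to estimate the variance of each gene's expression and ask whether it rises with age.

Each expression profile arises by breaching a cuticle, recovering RNA and copying transcripts from their tails. Breakage during extraction shifts coverage toward 3′ ends, and unequal breakage adds variance that resembles biology.

Conventional warm lysis with detergent and proteinase K can cause such damage while yield stays normal, regardless of later shearing or purification. Omit it altogether and bead-mill the intact animal, which gives similar quantities of essentially undamaged RNA.

Begin with one washed worm, a 5 mm steel bead and 350 µL of RLT containing 1% beta-mercaptoethanol. Mill at once, unheated, for two 2-minute periods at 20–30 Hz, turning the rack between them. Clear the lysate for 3 minutes at top speed, combine the supernatant with one volume of 70% ethanol and purify on silica.

Because the integrity evidence comes from pools and may not extend to every age, pilot both ages on triplicate pools of about 30, requiring an RNA Quality Number of at least 8. Carry a control pool through each collection, and compare cDNA lengths and gene-body coverage across individuals before estimating variances.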